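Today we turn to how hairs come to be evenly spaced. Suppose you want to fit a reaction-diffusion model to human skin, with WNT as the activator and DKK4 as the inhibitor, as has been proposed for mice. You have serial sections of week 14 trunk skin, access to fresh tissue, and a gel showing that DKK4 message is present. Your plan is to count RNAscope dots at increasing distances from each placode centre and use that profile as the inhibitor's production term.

Before fitting anything, ask whether there will be a profile. In uncultured human fetal skin, you should expect DKK4 at background everywhere, even where other WNT targets are on. Your gel offers no reassurance, because endpoint PCR makes a band from very few molecules. You could end up fitting noise.

So locate the centres with EDAR, which also shows that the RNA survived. Then prove that your DKK4 probe works. Give living human skin 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours, keep a second piece in vehicle, and stain both beside your sections. You should see clear signal after stimulation and a little after vehicle. If stimulation gives nothing, sort out the probe and the treatment first.

When that control works and native placodes stay blank, record DKK4 as below detection, measure spacing from EDAR, and leave the model's inhibitor unnamed. Don't borrow the explant profile, since culture induced it. The human evidence is thin, and a blank cannot exclude a brief pulse or a function at trace levels.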